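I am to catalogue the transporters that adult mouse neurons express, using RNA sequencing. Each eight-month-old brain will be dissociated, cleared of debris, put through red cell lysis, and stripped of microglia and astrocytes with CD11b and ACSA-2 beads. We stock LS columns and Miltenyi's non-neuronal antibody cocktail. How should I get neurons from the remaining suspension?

Globin reads from blood are the obvious worry, but the lysis step should deal with those.

Using the cocktail would mean defining my sample by subtraction. A sample made that way holds everything that was poorly labelled, whatever its identity. Neither glial step targets vessel lining, so any endothelium that the cocktail misses would join my neurons, and I would list blood–brain barrier transporters as neuronal.

The cocktail can give 90% purity or better, but it can also leave endothelial cells or oligodendrocytes. Laboratories differ, so I'll pilot it and measure Cldn5, Pecam1 and Olig2 against Map2 by RT-qPCR. If endothelium persists, I'll add 10 µL of CD31 MicroBeads with the 20 µL of anti-biotin beads and retest, since the evidence for that fix is thin. For oligodendrocytes, I'll try anti-O4 beads before the cocktail. Yields run from roughly 24,000 cells to 450,000 or more, so I'll also measure mine, and choose low-input libraries if the RNA falls below about 100 ng.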